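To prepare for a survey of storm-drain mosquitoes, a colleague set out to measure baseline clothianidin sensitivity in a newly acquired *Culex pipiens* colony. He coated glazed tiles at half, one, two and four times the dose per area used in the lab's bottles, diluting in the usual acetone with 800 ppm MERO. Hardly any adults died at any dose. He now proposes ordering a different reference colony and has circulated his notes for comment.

These results give no reason to replace the colony. Bottle doses carry over approximately for insecticides in plain acetone, but MERO-dependent ones can require about 10–200 times more on tiles. At 800 ppm, clothianidin may lie toward the upper end, so his whole series was probably too low.

He should begin with the diluent, because MERO concentration affects clothianidin much more on tiles than in bottles. A sensible start is 2000 ppm, provided adults survive on MERO-only tiles. Extra MERO narrows the gap without closing it, so he still needs fivefold dilutions from 500 to about 0.006 mg/m². With 1.125 ml on a 15 × 15 cm tile, the top solution is 10 mg/ml.

He should then add doses where mortality climbs and confirm a plateau near 100% on separately coated batches, holding volume and timings constant. The expected gap rests on limited evidence from *Anopheles*, so *Culex* may differ. Parallel bottles, or topical dosing that avoids the surface, will help show whether the colony itself is at fault.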